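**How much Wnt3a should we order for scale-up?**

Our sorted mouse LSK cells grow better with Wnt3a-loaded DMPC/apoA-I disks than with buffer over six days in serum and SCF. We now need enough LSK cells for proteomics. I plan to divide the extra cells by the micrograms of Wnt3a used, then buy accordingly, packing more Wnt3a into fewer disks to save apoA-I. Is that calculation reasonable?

**Best answer**

Your extra cells come from adding two things together, Wnt3a and the disks. Under these conditions, disks alone can boost total and absolute LSK counts, even with no detectable rise in β-catenin. HDL's reputation for restraining progenitors comes from animals and LDL-stimulated cultures and does not predict this setting. Your calculation assigns every extra cell to Wnt3a, so cutting the disks could leave you short.

Before ordering, run buffer, empty disks and loaded disks at both the current and proposed disk doses for six days. Keep lipid composition, lipid and apoA-I amounts, detergent and feeding matched at each dose.

Record viable totals and multiply by the LSK fraction. Empty/buffer tells you what the disks buy, and loaded/empty tells you what Wnt3a adds. Calculate these within each run and compare them paired across independent runs.

Then divide your target by the chosen formulation's measured LSK yield per well, and multiply by Wnt3a used per well, including feeds. The carrier effect is not widely replicated, so budget from your own pilot.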